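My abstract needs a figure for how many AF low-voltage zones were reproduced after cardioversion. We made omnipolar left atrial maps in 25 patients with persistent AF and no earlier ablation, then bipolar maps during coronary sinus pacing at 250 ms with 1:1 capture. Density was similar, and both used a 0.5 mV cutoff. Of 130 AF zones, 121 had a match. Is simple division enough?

Simple division can mislead when the reference is sinus rhythm or slow pacing, because tissue that loses voltage only at high rates then looks normal. You paced at 250 ms with full capture, which already tests the atrium at a rate approaching AF. That concern does not apply, so go ahead with 121/130, or 93%.

State the pacing interval and site beside the figure, along with the voltage cutoff and your rule for matching zones. Because each patient contributes several zones, obtain the confidence interval by resampling whole patients. Repeat the count with stricter and looser overlap requirements to show whether the answer depends on that choice. Check contact and registration at the nine unmatched locations, and describe them as not reproduced under these conditions.

Your abstract can say that 93% of omnipolar low-voltage zones identified in AF were also present during pacing at 250 ms. Keep the conclusion to reproducibility, since agreement between voltage maps establishes neither fibrosis nor a benefit from ablation.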